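How can a brain map show connections that may not exist? Tracer injected into the mouse cerebellar nuclei can reach a neighbouring cell group, probably along a fibre tract. Those neighbours label their own targets, and the cerebellum gets the credit. Wherever a marker has a route between sources, it can be attributed to the wrong one.

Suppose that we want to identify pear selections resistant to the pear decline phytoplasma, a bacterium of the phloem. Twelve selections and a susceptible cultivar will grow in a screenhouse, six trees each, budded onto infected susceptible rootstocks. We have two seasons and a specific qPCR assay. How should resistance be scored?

Here too a conduit joins the tested material to another source, so a signal may simply have been delivered. Phloem corresponds to the tract, and the rootstock to the unintended contributor. Unlike the neurons, however, the scion need not support any activity to look positive, since qPCR counts dead bacteria. Resistant pears could be rejected.

In citrus on rootstocks carrying Liberibacter, even shoot-tip stems can test positive while leaves stay negative and budwood transmits nothing. For pear this is a suspicion, but enough to withhold any discard based on stem Ct alone. Confirm rootstock infection, and test leaf midribs repeatedly, separately from stems. Graft apical budwood onto healthy susceptible pears, then cut back the donors and test their regrowth. Retain selections whose leaves, recipients and regrowth stay negative while those of the susceptible cultivar turn positive.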